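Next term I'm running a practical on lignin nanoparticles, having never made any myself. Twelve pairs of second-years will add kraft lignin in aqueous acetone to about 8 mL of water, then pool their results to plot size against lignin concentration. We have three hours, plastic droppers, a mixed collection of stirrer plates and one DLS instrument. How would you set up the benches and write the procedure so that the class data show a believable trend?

Make mixing as uniform as possible, since it can swamp the concentration effect. Supply filtered stocks at 1, 2, 5 and 10 mg/mL in 3:1 acetone:water, diluted from one batch. Use identical vials and stir bars, and mark each dial at a matching small vortex.

Buy 1 mL syringes if possible, and write: "Add 1 mL to 8 mL of deionised water in one quick squirt, tip submerged." Otherwise, provide premeasured portions for the droppers. If students drip these in, clamp every tip at one height, say 2 cm above the water, since a few centimetres of fall can speed mixing as much as doubling the stirring.

Each pair makes two concentrations, spread across plates, giving six replicates each. At five minutes per sample, DLS takes two hours, so start early and standardise dilution and waiting time. Plot every point, labelled by bench.

Rehearse the extremes on your best and worst plates. Size should rise with concentration; widen the range if they overlap.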